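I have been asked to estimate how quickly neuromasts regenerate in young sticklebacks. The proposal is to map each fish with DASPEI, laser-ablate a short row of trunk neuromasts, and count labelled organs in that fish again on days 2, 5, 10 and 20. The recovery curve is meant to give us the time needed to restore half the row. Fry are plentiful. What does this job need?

I need a dark spot to mean a missing neuromast. By day 20, though, each fish would have had five DASPEI baths, and repeated baths make labelling unreliable in developing sticklebacks. I could mistake poor staining for slow regeneration. The warning is anecdotal and labs disagree about it, so I should test it in our fish. Simply diluting the dye isn't known to help.

I can instead assign separate fish to each recovery day and stain them once, with 0.025% DASPEI in embryo medium for 15 minutes. The initial map counts as an exposure too, so I will need to target the ablation without DASPEI. Other siblings can supply baseline counts and confirm that ablation works. I lose individual recovery histories, but a group curve answers the question.

For the test, I will take unablated fry through all five baths. On each occasion, I will compare their counts and brightness with stage-matched siblings never previously dyed, with the same handling, anaesthesia and imaging.

We have enough fry, so I will run that alongside and estimate recovery from fish stained once.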